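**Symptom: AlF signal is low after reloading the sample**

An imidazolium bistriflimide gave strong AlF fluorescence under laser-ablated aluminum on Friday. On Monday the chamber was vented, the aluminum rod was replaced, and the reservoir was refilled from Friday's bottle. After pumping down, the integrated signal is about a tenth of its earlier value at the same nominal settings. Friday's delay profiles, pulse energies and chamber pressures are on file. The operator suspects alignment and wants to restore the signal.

**Diagnosis.** A tenfold drop can be real chemistry when the anion changes. Replacing bistriflimide with triflate can cause one even at similar fluorine exposure, and the run must then be planned around the new anion's measured response. Here the reservoir holds the same liquid from the same bottle. Friday's signal remains the right target, and ordinary instrument checks are the right response.

**Remedy.** Change one thing at a time, beginning with what was disturbed.

1. Check the new rod's position and the ablation spot, using low power for alignment. A displaced rod can alter the focus or steer the plume away from the liquid. Confirm that any rod drive moves freely.

2. Ablate the new surface until the signal settles, since fresh rods carry oxide and handling residue.

3. Measure pulse energy and spot size, and inspect the entrance window for deposits. Fluence is energy divided by spot area, so identical settings do not guarantee identical fluence.

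4. Confirm that the liquid covers the target surface and has finished degassing. Compare the pressure with Friday's, because residual gas can scatter both the plume and the product.

5. Scan the probe across the usual AlF feature and reset it to the peak. Check its energy and position, followed by the collection optics, detector voltage and gate.

6. Record a full ablation–probe delay profile and overlay Friday's. A shifted peak suggests a timing or geometry change. Integrate both over the same window, ending before wall-scattered AlF returns.

7. If the signal is still low, clean and refill the reservoir, and check the liquid for contamination by proton and fluorine NMR.

Resume the normal averaging time once the signal is back within its usual daily scatter.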